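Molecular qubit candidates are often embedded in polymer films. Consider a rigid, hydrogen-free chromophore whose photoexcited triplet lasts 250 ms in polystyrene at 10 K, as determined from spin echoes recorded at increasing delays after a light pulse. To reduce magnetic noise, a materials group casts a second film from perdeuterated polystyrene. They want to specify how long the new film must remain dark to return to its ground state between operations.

The dark interval must be based on a lifetime measured in the new film. Borrowing the earlier value treats decay as a property of the guest alone, whereas the observed rate is the sum of molecular and host contributions. Here that sum is just 4 s⁻¹. If deuteration of the host removes 1 s⁻¹, the lifetime grows by a third, although the guest is untouched.

A reasonable provisional range is 1.3 to 1.4 times the original lifetime, or up to 350 ms. The wait needed to reach a residual fraction r is τ ln(1/r), so 99% recovery would take about 1.6 s instead of 1.15 s.

To obtain the actual value, space the flashes several seconds apart and follow the echo for at least 1.75 s. Separate the initial polarization decay from the later thermalized signal, which yields τ when spin–lattice relaxation is much faster. Recompute the wait and confirm that doubling it alters neither amplitude per shot nor lifetime.

The size of the effect in polymers is uncertain. It can be tested by comparing decay rates in ordinary and deuterated films that were cast and degassed alike.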